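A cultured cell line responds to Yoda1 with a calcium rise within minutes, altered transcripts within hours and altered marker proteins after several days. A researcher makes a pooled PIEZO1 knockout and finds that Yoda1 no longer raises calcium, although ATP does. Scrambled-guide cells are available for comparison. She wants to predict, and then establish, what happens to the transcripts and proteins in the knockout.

Question 1. Most people would first predict that everything downstream disappears. Is that safe?

Answer. No. Slow effects often do disappear, even after four days, but minutes of calcium data cannot exclude other routes during long exposure. Early transcript responses can be clearly blunted while later protein changes are only partly reversed. Evidence across labs is mixed, so she should assume neither outcome and test her own cells.

Question 2. How should she measure dependence?

Answer. She should treat both genotypes together, with several doses and time-matched vehicles, at least three independent times. Each endpoint gets its own retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with an uncertainty interval and a genotype-by-treatment test matched by experiment. Zero indicates complete dependence, and one indicates none. If a protein rose fourfold in controls and twofold in knockouts, R would be 0.5. Weak control responses make R unstable.

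Question 3. Would that remainder prove off-target action?

Answer. It would only suggest it, since pools can retain functional cells. She needs validated null clones to decide. Meanwhile, she should credit PIEZO1 only with the portion that knockout removes.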